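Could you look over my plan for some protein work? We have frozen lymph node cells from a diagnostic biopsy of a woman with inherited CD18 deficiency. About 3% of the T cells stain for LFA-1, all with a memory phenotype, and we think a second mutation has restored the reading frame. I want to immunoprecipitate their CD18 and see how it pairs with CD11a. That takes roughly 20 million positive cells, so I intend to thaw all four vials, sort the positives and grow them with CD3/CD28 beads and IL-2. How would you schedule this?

Keep three vials frozen, because the cells you want may never multiply. In LFA-1 deficiency, rare revertant memory T cells can fail to divide with CD3/CD28 or PHA, although their deficient neighbors grow normally. Sorting removes the neighbors but cannot be expected to restore division. This has been seen in blood from only a few patients, so test it in your tissue.

1. Thaw one vial and stain for LFA-1 with CD3, CD4, CD8, γδ and naive/memory markers to locate the positive population.

2. Sort positive and negative cells that day and sequence both directly. Look for a return to the normal sequence as well as your suspected compensatory change.

3. Reserve the remaining uncultured positives for small assays, such as CD11a and CD18 costaining.

4. Run a small division-dye pilot with absolute counts. Gate positives and negatives separately, comparing matching memory subsets and a healthy donor. Estimate the net fold expansion of positives, R, and negatives, D. A starting positive fraction f becomes fR / (fR + (1 − f)D). With R = 1 and D = 100, your 3% becomes about 0.03%. Even a 98% pure sort would finish only about one-third positive, having gained no positive cells.

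5. Unless the pilot shows real growth of positives, expand the deficient cells instead. Restain the finished line, collecting enough events to separate rare positives from background. Expect it to be essentially negative, which takes nothing away from your biopsy finding.

6. Get your 20 million cells by gene correction of that line. If sequencing reveals a compensatory change, engineer that exact allele, since ordinary correction would give you normal CD18. Confirm surface expression before scaling up for the immunoprecipitation.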